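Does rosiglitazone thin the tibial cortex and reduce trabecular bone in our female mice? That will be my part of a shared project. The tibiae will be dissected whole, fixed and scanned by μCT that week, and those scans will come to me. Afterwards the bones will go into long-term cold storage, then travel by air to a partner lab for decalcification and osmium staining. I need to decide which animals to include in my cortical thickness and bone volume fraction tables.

A scan records a bone as it was on the day of scanning, and nothing done to the specimen afterwards can change it.

I do know of a reason to set tibiae aside in projects like this. Once decalcified and stained with osmium, some show a ruptured proximal cortex, and those give low proximal and total fat volumes even when the distal end stains well. Our partners should look for that in their cross-sections and, if they find it, take those two outcomes from intact bones.

My measurements, though, are of mineralised bone, imaged before storage, shipping or decalcification. Whatever causes a later rupture, it cannot reach my files. Dropping animals to match the partners' fat analysis would only throw away valid data and cost me power.

I will make the normal checks for motion artefacts and positioning, define the cortical and trabecular regions from consistent landmarks, and apply the same thresholds across groups. Every animal with an acceptable scan goes into my tables.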